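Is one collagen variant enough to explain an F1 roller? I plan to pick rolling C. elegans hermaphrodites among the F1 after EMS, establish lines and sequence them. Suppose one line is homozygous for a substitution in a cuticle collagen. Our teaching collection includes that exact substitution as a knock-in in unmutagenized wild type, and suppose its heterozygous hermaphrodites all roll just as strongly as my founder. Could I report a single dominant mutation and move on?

A hasty report from an F1 screen can call an allele dominant when it is really recessive, and the founder owed its phenotype to being heterozygous at a second gene as well. That mistake arises when all the evidence comes from a homozygous line, which cannot show what one copy does alone.

Your knock-in settles that question. It has the same substitution in a background that never saw EMS, and one copy produces the full phenotype in animals of the founder's sex. Your founder carried one copy too, so this allele is sufficient to explain its rolling, whatever other mutations it had or its descendants lost.

Finish in the ordinary way. Subtract the parental variants from the established line's sequence, keep the homozygous calls, and record the collagen change at the DNA and protein levels. Give it an allele name, freeze the line, and present the knock-in heterozygotes as your evidence for causation and dominance. Report it as a single dominant roller allele and go on to the next isolate.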